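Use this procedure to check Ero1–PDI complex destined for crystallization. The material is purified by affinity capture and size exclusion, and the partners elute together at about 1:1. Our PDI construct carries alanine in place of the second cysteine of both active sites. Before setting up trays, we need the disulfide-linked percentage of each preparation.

Use ordinary NEM blocking and take the gel at face value. Linkage is underestimated when an unblocked resolving cysteine attacks during unfolding, but this construct has none.

1. Incubate with 20 mM NEM for 10 minutes at room temperature to cap free thiols.
2. Heat in nonreducing SDS buffer at 95°C for 5 minutes to separate noncovalent partners.
3. Run an equally loaded reduced sample to measure total monomer.
4. Report 1 − (nonreduced monomer intensity ÷ reduced monomer intensity) as a percentage, since linked protein leaves the monomer band.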